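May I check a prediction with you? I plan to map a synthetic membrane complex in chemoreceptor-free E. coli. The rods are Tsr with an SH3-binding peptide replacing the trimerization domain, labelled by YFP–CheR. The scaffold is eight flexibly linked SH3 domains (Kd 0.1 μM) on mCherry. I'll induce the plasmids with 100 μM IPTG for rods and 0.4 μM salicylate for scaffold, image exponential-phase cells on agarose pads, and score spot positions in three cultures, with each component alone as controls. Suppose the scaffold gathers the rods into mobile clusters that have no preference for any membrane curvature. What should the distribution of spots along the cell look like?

Let's draw a cell roughly 3 µm long and 1 µm wide. Without a curvature preference, clusters sample membrane by area. A hemispherical cap has the same area per unit axial length as the cylinder, so geometry adds no polar excess.

Could growth leave clusters stranded at the poles? With a rough diffusion coefficient of 0.01–0.1 µm²/s, we get mixing in about ten seconds to a few minutes, against a doubling time of 30 minutes or more. Diffusion would need to be at least tenfold slower for growth to compete.

We might also get polar aggregates or membrane folds from overexpression. They would have to supply a sizeable share of the spots, but the rods insert in the membrane, the SH3 domains are soluble and binding is reversible. Our single-component controls would expose either protein aggregating, and stuck polar lumps would be distinguishable from the mobile clusters we're supposing.

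We therefore expect a roughly flat distribution along the cell axis, pooled across cells, with spots on the membrane and no reproducible polar peaks. For these dimensions, about a third would fall in the two 0.5 µm end caps combined, and two thirds along the sides.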